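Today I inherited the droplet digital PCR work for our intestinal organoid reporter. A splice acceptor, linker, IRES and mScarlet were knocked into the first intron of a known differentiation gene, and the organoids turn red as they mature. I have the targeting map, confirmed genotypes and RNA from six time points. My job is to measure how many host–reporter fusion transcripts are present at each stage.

The obvious assay would span exon 1 and the linker. But red organoids don't prove that junction exists. A cryptic acceptor just before mScarlet could remove both linker and IRES, leaving me counting a minor isoform or nothing.

I'll first amplify cDNA from exon 1 to a reverse primer inside mScarlet's coding sequence and sequence every product, especially short ones. Reading backward from mScarlet to where the cassette match stops will locate the actual junctions for my droplet assays. I don't know how common such bypassing is, so I'll let our RNA decide.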